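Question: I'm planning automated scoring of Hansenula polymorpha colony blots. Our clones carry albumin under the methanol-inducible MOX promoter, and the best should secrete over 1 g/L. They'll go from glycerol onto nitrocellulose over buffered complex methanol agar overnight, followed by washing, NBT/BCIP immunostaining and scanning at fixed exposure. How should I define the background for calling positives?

Best answer: Scanner auto-adjustment is the usual worry, but your fixed exposure removes it. The harder matter is whether your blank will lack the source of signal or merely have it turned down. Weakened activity can remain conspicuous wherever something magnifies it. The kinase Cdc5, mutated so that it scarcely binds in vitro, still docks substantially on chromosomes, possibly because its partner offers several footholds.

If you chose uninduced producers as blanks, albumin building up overnight could push your threshold so high that excellent clones failed it.

In Pichia, omitting methanol is an undependable negative: a strong AOX1 secretor can match its staining at 1%, whereas only a weak one shows gradation, around 0.05–0.2%. That is thinly documented, and for your yeast just a suspicion. Set the threshold from empty-vector patches on each membrane, and check by comparing them with your best producer on a separately incubated methanol-free plate.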